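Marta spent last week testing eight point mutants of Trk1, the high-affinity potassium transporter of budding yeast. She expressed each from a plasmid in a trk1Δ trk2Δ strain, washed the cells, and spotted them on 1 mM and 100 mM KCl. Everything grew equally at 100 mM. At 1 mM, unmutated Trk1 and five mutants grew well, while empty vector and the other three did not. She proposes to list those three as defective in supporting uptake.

Her reading is sound. Selection at 1 mM misleads when the protein is poorly suited to uptake. The cardiac channel hERG, for example, tends to rescue only around 5–10 mM, just below the host's own growth threshold, although that window varies among laboratories and needs checking locally. Marta's protein is an efficient uptake transporter, and its unmutated form clearly outgrows empty vector on her plates. Equal growth at 100 mM also argues against toxicity. She should keep 1 mM and report the three mutants as failing to rescue under those conditions.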